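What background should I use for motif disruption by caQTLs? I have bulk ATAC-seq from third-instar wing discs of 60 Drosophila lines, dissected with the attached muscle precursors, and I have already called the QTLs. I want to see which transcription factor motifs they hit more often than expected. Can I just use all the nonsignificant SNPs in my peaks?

Split your peaks by the cell type in which they are open, and take both the caQTLs and the tested, nonsignificant SNPs from within each group. Anyone's single-cell ATAC data from third-instar wing discs can define the groups, for example through topic modeling.

Using all peaks favors factors active across the disc. A muscle precursor factor touches few peaks, and its signal disappears among epithelial caQTLs and nonfunctional matches. Subsetting only the caQTLs fails too, because you would rediscover that muscle enhancers contain muscle motifs.

Score both alleles and call a motif altered when the scores differ by more than about 2, checking other cutoffs for your scorer. For each motif and group, build a two-by-two table of caQTL or control against altered or unaltered. Run Fisher's exact test and adjust over all the tables together. Expect modest p-values for cell-type-specific hits.

Run a covariate-matched test on all peaks as well. It picks up general factors and lets you judge the benefit of splitting, for which evidence is still slim.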